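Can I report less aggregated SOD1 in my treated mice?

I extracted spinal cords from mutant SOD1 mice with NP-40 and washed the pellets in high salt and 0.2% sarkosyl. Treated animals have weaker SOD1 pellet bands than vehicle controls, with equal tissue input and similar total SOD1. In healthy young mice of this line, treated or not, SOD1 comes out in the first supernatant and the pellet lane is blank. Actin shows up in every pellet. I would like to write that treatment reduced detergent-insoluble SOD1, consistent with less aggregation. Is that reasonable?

Best answer: Yes, that reading is sound.

A gently washed pellet becomes misleading when the target normally binds a large assembly such as F-actin. The assembly survives the washes and can carry so much working protein with it that the band mostly reports normal binding. A weaker band can then conceal a rise in aggregates. Such a target needs a harsher preparation, shown to remove the partner while keeping a known aggregate.

Your young mice show that this does not apply here. Their pellets contain actin but no detectable SOD1, so normal SOD1 is not coming down with the cytoskeleton. There is no appreciable functional pool in the pellet whose loss could explain your decrease.

Keep your protocol. Quantify the bands within the linear range of detection, express pellet SOD1 relative to total SOD1, and compare groups with each mouse as one replicate. State the extraction conditions, since they define what you mean by insoluble. Harsher washing is unnecessary and could remove some of the real aggregates you want to measure.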